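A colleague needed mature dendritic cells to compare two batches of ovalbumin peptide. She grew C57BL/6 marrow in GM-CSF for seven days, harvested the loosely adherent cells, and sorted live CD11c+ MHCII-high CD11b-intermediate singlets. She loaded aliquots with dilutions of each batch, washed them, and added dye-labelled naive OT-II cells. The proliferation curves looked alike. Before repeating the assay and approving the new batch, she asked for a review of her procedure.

The detail that matters is that the marrow was grown in GM-CSF. In those cultures, the MHCII-high CD11b-intermediate gate contains almost exclusively mature dendritic cells, so her sort suits her purpose.

Had she sorted cDC2s from FLT3L cultures, high MHCII would have been insufficient. There, CD115+ CX3CR1+ precursors of the DC lineage can occupy about half of the conventional gate. They collect antigen readily but stimulate naive T cells weakly, making it necessary to sort double-negative cells and assess maturity with CD83. Her preparation does not have that problem, and she can repeat the assay with her existing panel.

1. Grow an independent marrow culture under the same conditions, and harvest it gently on day seven.
2. Stain for viability, CD11c, MHCII and CD11b. Gate live CD11c+ singlets and collect the MHCII-high CD11b-intermediate population, staying clear of the CD11b-high macrophage-like cells with lower MHCII.
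3. Reanalyse a small sample to confirm purity, and count the viable cells.
4. Divide that single preparation between the peptide batches. Use identical dilution series, loading times and washes, and leave one aliquot without peptide.
5. Plate equal numbers of dendritic cells with a fixed number of labelled naive OT-II cells in replicate wells. Include wells containing T cells alone.
6. After about three days, measure dye dilution and the number of live CD4 T cells.
7. Compare the complete dose-response curves, paying most attention to the rising portion, because saturating doses can conceal a difference in potency.

If the curves again agree within the assay's normal variation and the controls remain undivided, she can approve the new batch. Her description of the stimulators as mature dendritic cells can stand, with the culture conditions and gate stated in her records.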